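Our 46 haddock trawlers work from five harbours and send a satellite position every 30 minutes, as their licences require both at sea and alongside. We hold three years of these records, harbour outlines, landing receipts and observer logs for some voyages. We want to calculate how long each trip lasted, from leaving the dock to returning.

Units fall silent even where reporting is compulsory, so roughly one trip in eight can lack an in-port record at one end. Cutting at harbour outlines then mistimes trips or joins them, and flagging the gaps recovers no durations.

Consider a vessel that vanishes d1 miles from port and reappears d2 miles out. At transit speed v, visiting port takes (d1 + d2)/v of steaming. What remains is

spare time = gap − (d1 + d2)/v.

After removing impossible positions, split wherever the vessel vanished inbound, reappeared outbound and had enough spare time to stop. Tune that threshold for each port against known trips, and corroborate calls with receipts matched by vessel, date and fishing area.

The same reasoning supplies the times. Close to port, arrival is the last fix plus d1/v, and departure is the next fix minus d2/v. Farther out, use mean travel times from complete tracks, by port and direction. Cutting at the gap's midpoint would count dock time as sea time.

Check durations against the observer logs, allowing about an hour of error.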